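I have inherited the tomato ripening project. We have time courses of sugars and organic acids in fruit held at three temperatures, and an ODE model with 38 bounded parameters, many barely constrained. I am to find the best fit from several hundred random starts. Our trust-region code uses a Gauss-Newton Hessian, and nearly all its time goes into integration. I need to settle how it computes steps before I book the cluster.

Solving each subproblem exactly tempts me, since the algebra costs almost nothing. But that usually yields fewer successful starts per gradient evaluation, probably because exact steps follow the approximate Hessian's errors more closely.

So I will orthonormalize the gradient g and Newton direction −B⁺g into Q, where B⁺ is that Hessian's pseudoinverse. I will minimize gᵀQq + ½qᵀQᵀBQq within the radius and step by Qq.

Experience elsewhere is mixed, so I should pilot both solvers from identical starts, comparing runs within two negative log-likelihood units of the pooled best per gradient evaluation.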